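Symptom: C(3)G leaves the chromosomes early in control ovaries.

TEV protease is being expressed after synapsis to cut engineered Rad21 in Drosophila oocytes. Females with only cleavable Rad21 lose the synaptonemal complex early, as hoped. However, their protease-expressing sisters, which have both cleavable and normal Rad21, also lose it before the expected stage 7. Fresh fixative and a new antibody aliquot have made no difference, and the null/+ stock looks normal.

Likely cause: Those sisters are partly affected. Cutting subunits already built into a structure can destabilize it even when one gene copy is ordinarily enough. Expect roughly half the full shift.

Remedy: Report them as a partial-loss group. Take your baseline from flies with the same Rad21 genotype but no driver or no protease, so that nothing is cut. Set up a parallel cross if necessary.

Check: Experience varies between labs. Compare your cleavable/+ females with and without induction, and confirm that protease alone leaves wild-type ovaries unaffected.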